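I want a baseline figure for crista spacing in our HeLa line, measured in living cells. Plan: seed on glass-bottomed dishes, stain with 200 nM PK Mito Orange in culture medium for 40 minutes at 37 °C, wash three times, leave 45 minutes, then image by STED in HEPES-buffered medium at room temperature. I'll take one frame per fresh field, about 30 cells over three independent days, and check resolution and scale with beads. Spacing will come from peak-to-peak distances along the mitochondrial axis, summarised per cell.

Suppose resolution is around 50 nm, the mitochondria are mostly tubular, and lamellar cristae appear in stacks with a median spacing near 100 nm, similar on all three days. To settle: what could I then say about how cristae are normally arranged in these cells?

Let's start with what makes a peak. The dye collects in the inner membrane of polarised mitochondria, so a crista crossing the tubule gives a bright stripe. Without lamellar cristae we would see an outline, diffuse signal or irregular speckle. Noise would not readily give stacks of stripes spanning the tubule, and with one frame per fresh field there is little opportunity for light damage to build up.

Could the dye have altered the structure in the dark? Lipophilic cations can inhibit or uncouple respiration at high loading. To change our answer, though, it would have to remodel cristae across most cells. We are using a modest 200 nM pulse followed by washing and recovery, and serious impairment would tend to give poor dye retention, fragmentation or swelling. We instead see well-stained tubules with orderly stacks. A small respiratory effect remains possible, but it is unlikely to have created this architecture.

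Next we ask what could hide a stripe. Two cristae closer than about 50 nm will merge, and strongly tilted ones will blur, so we undercount the tightest pairs and may push the median somewhat upwards. But 100 nm is twice our resolution, so the typical spacing is resolvable. The occasional long gap between stacks will affect a median much less than a mean.

We can therefore say that these HeLa cells normally have mostly tubular mitochondria with stacked lamellar cristae, and that resolved neighbours lie a median of about 100 nm apart, consistently across days. That is a sound baseline. We should report it as a centre-to-centre distance in live, stained cells at room temperature and about 50 nm resolution, with the spread between cells and a note on whether gaps between stacks were included.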